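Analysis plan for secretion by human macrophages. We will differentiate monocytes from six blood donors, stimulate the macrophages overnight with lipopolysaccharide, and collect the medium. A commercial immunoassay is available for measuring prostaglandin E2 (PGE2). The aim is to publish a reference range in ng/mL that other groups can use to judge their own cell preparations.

A reference range needs absolute concentrations, which an ELISA's specificity claim does not guarantee. With mouse bone marrow-derived macrophages given Pam3CSK4 for 24 hours, one kit can read notably above liquid chromatography with tandem mass spectrometry (LC-MS/MS). Findings vary among laboratories, and human cells may behave differently, so we will test ours first.

We will divide four stimulated supernatants between ELISA and isotope-dilution LC-MS/MS. Because their accuracy against known concentrations has not been compared in this setting, both will also receive supernatant from stimulated, indomethacin-treated cells, with and without verified PGE2 added near the sample level.

Samples will be snap-frozen immediately. LC-MS/MS portions will receive 2.1–2.9 ng of PGE2-d4 per 1 mL before extraction. We will confirm chromatographic separation from PGD2 and quantify the PGE2/PGE2-d4 ratio against concurrent standards.

Any method that misreads the spike will be recalibrated with verified PGE2 in matching medium and retested. Once both read it correctly, we will use ELISA if the samples agree, and LC-MS/MS if ELISA runs consistently higher.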